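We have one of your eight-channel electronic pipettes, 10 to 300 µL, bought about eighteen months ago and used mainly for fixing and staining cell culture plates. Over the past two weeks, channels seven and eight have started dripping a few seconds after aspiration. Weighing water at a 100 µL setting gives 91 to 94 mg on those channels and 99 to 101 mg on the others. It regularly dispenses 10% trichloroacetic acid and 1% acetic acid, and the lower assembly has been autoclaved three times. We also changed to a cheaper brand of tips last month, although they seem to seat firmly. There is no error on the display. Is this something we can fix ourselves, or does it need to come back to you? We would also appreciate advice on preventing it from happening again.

The likeliest cause is worn or corroded seals on channels seven and eight, which you can often fix yourselves. Dripping with a 6 to 9% shortfall indicates an air leak, and six good channels suggest the drive is fine. Acid vapour and autoclaving can both age seals, but rule out the new tips first, since a marginal fit often shows at the end channels.

Fit the original tips, pre-wet them, aspirate 300 µL of water and hold the pipette upright for 20 to 30 seconds. If the dripping stops, switch back to those tips. If it continues, inspect the two cones for cracks, looseness or damaged O-rings, where fitted. Swapping removable O-rings with those from a good channel will show whether the leak follows them.

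If your manual permits opening the lower assembly, wear gloves and eye protection, clean the parts with distilled water, and let them dry. Replace damaged seals and apply a thin film of the specified grease. Then weigh ten dispenses per channel at 300, 150 and 30 µL and compare them with the published tolerances. Send it to us if the assembly is not user-serviceable, a piston is pitted, a cone is cracked or the leak persists. Contact us with the serial number before dismantling it so we can check warranty cover, and mention the acids on any decontamination form. Until it passes, avoid those two channels and don't use it for acid.

To prevent a recurrence, use well-fitting filter tips, aspirate slowly, eject tips promptly and store the pipette upright. Filters stop splashes but not vapour, so clean and air the lower assembly after heavy acid use. Autoclave only when necessary, removing acid residue first and regreasing as the manual directs. A monthly drip and weight check will catch leaks early, and if you fix plates most days, an acid-resistant dispenser or positive-displacement repeater is better for the trichloroacetic acid.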